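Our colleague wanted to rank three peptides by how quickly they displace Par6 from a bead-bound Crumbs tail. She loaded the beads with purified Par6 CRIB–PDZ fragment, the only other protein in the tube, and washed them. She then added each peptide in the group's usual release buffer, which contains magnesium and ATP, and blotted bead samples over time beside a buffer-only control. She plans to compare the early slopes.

Her plan is sound. Direct addition misleads when beads carry stalled aPKC–Par6–Lgl, because the isolated kinase behaves as mostly nucleotide-free. ATP then drives release by itself, skipping the slow ADP departure that regulators appear to accelerate. That experiment needs Mg-ADP preloading, followed by cold release with modest ATP.

Her beads, however, carry no kinase. The Par6 fragment has no nucleotide pocket, so there is no ADP-bound state to restore. She should normalize Par6 to bait, divide by the time-zero value, and compare early slopes against buffer alone, as planned.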